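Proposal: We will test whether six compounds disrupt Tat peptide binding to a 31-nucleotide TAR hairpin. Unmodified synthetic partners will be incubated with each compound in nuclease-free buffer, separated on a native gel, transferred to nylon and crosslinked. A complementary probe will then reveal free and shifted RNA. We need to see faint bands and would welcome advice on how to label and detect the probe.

Review: RNA degradation is the customary worry, but synthetic components in nuclease-free buffer give little reason for it.

I paused longer over adding a detection group to a binding experiment, since attachments can change how molecules associate. Swapping the dyes on two fibre-forming peptides can alter their apparent mixing, probably because each dye disturbs their contacts differently. In Tat-TAR TR-FRET, biotin-streptavidin detection gives a strong signal that competitors barely reduce, so a real inhibitor can look inactive.

Such interference requires the label to be present while the partners associate. Yours bind unmodified, and the free and bound RNA are fixed at separate positions before the probe arrives. Nothing on the probe can change how much RNA ran in each band.

Choose for sensitivity. A biotinylated probe, streptavidin-peroxidase and ordinary chemiluminescent detection will suit the job.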